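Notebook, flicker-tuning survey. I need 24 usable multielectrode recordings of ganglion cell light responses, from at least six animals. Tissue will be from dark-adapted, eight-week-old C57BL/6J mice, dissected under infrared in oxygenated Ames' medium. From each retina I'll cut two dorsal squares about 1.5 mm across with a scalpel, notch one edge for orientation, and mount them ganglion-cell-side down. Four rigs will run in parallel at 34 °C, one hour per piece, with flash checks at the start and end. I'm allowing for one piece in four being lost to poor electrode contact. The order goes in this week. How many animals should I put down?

Two squares from each retina gives me four pieces per mouse, and losing a quarter leaves three. Eight mice would therefore yield 24 on average and clear my six-animal minimum. Before trusting that, I should consider whether a piece could go quiet for reasons my contact allowance doesn't cover.

Inherited degeneration would do it, but C57BL/6J carries neither rd1 nor the rd8 allele found in 6N, and these are young adults. Bleaching would too, since isolated retina regenerates little pigment, but dark adaptation and infrared dissection protect against that. Ventral cones are dominated by UV-sensitive opsin and could look unresponsive to visible flicker, but I'm taking dorsal tissue, where M-opsin is plentiful. None of these calls for extra animals.

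Cutting is the next candidate. The scalpel will injure a rim of tissue and sever ganglion cell axons, but a 1.5 mm square keeps a substantial interior with its photoreceptor and bipolar circuitry intact, and axotomised cells keep firing for hours. Two such squares fit within the dorsal half of a retina roughly 4 mm across, and a small notch costs little. Rundown could masquerade as poor high-frequency following, yet four rigs take all four pieces from one mouse at once, so nothing sits in a queue. An hour at 34 °C in oxygenated Ames' is ordinary, and my opening and closing flashes will reveal a fading preparation.

That leaves only the scatter around my expected yield. With 32 pieces, I would reach 24 only about six times in ten, even if my loss estimate is exactly right. With 36, I expect 27 usable recordings and reach the target about nine times in ten, or slightly less often if failures cluster within a dissection. That is enough assurance for a standard strain I can easily reorder.

I'm putting down nine mice and keeping the protocol as written. I'm reasonably sure that will finish the survey in a single order.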